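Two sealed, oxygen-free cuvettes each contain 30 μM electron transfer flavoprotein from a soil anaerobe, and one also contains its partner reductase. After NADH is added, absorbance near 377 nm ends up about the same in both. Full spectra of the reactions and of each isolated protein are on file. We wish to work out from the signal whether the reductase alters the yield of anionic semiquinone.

One would naturally fit the isolated-protein spectra first. However, radical absorbance is A = εcl, so with other contributions removed and binding complete, c(fitted) = c(true) × ε(bound)/ε(free). Binding may lower ε while raising c, concealing the increase.

Evidence for this is sparse, so measure each factor. For ε, combine preformed semiquinone with reductase and compare against their dilution-corrected spectral sum, excluding electron transfer and radical loss. For c, record nonsaturating electron paramagnetic resonance spectra of both frozen endpoints. Then c = background-corrected double integral/calibration slope, using identically measured spin standards. These two concentrations give the reductase's effect.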